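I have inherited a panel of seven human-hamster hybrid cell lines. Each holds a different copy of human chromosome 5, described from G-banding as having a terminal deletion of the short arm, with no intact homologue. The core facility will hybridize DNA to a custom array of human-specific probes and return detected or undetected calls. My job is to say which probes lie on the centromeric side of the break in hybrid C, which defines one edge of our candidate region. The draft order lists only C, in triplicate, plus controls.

These are cell lines on an array, but the inference is that of any deletion map: detected means inside the break. That holds only if C lost everything beyond it. G-banding cannot exclude a small distal piece rejoined to the broken end, and probes on such a piece would be detected in all three replicates. One subtelomeric control probe would probably miss it too. The arrays are better spent on different hybrids.

First, I will confirm the arm assignments with an intact chromosome 5 hybrid, the hamster parent and a control lacking the whole short arm.

Second, I will run C beside independent hybrids broken nearer the tip. Two is the minimum, including one broken just beyond C. Since a candidate region depends on this, I will order all seven. Adding only a larger deletion would not help, because a fragment probe absent there would seem to fall neatly between the two breaks.

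Third comes the step that decides the result. I will call a probe proximal only if C and every less deleted hybrid are positive. I will call it distal if C is negative and the rest of the series is consistent.

Fourth, I will list the probes detected in C but missing from less deleted hybrids. A lone case gets retested by PCR. A group with the same pattern points to a rearrangement, so it gets its own bin, positioned from the other hybrids.

Fifth, I will reorder the hybrids to minimize violations of nesting, then revisit my calls. The band assignments are only a starting guess, and two hybrids with the same label may hold quite different amounts of the arm.

Finally, I will compare the placements with the human assembly before naming flanking probes. C may well prove to be a simple deletion. I have no basis for guessing how often this panel hides fragments, and the patterns across the hybrids are how I will find out.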